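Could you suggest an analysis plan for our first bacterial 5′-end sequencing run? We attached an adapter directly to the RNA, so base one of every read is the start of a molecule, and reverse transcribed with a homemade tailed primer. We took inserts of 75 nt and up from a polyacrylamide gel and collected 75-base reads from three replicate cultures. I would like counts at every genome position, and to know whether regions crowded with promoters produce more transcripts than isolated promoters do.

A gel enriches for a size range without enforcing a lower limit. Perhaps half your reads could therefore pass through a short insert into adapter. Direct end-to-end alignment would reject most of them, and the loss could fall unevenly on the regions you are comparing.

First, measure the problem. Find your primer tail in the raw reads, in the orientation in which it is sequenced, and plot its start positions. Standard checks may not recognize it. If you lack its sequence, look for a recurring stretch after genome-matching prefixes. With little adapter and nearly complete full-length alignment, you can skip the recovery.

Second, trim at the 3′ side only, log insert lengths, and align end-to-end, including reads that needed no trimming.

Third, match the unaligned reads exactly by their 5′ prefixes, one base shorter per pass, removing them as they match. Only adjacent adapter proves a short insert, as mispriming or a sequencing error also interrupts matching.

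Fourth, set a floor. Expect 2G/4^k accidental hits for k bases in a genome of length G. Try 14 to 16 nt, calibrate on shuffled reads, and report shorter hits separately as provisional.

Fifth, count 5′ bases per strand, weighting n tied locations by 1/n and also saving unique-only counts. Maintain three tracks: full-length, short with adapter, and other rescued prefixes.

Sixth, make sure the mapping gain fits the number of adapter-containing reads long enough to place, and that the new ends peak at established starts.

Finally, answer your question separately at every length:

Enrichment = (reads in the regions / all mapped reads of that length) / (total region length / G).

Even coverage gives 1. Add non-promoter controls, and repeat with unique reads, demanding adapter for short ones. Crowded regions may supply short inserts yet few long ones, which pooling would conceal. Be cautious about calling these abortive transcripts, because very short matches are unreliable and internal priming shortens inserts too.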